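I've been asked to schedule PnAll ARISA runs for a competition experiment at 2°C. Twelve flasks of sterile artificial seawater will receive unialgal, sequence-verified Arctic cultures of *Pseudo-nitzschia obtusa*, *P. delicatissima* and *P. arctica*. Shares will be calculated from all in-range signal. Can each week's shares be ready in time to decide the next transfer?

I'd be letting a selective reagent define the whole community, which fails when unexamined populations respond too. A mouse gene switch meant for brown fat, for instance, also acts in a small brain structure that routine checks skip.

In Arctic field samples, these primers likewise amplify *Fragilariopsis oceanica* at 190 bp, and perhaps other polar genera. Counting those peaks adds false species and shrinks true shares, so field traces need classifying first, which can mean waiting for sequences.

But that requires another genus in the sample. My flasks will contain only three identified algae, all targets. I'll divide the 147, 168 and 178 bp peaks by total in-range signal as usual, and schedule each transfer for when the traces return.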